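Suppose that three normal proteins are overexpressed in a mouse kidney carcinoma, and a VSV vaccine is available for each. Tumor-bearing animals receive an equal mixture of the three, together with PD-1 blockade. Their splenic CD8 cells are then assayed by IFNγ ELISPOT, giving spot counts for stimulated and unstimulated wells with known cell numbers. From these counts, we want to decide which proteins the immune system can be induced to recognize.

A verdict taken at the antiviral peak, around days 7-10, could label an immunogenic protein inactive. The reason follows from how spots arise.

A well containing N CD8 cells yields roughly S = U + Nf spots, where U is the unstimulated count and f is the responding fraction. Net spots per million are therefore (S − U) × 10^6 / N. A negative says only that f is too small to detect that day.

For viral antigens, f falls after the early peak. For a self-antigen, it can keep increasing for weeks, and giving one third of the dose can delay detection further. Hence the central rule: decide about 30 days after the last dose, and use a day 10 cohort for kinetics, never for rejection. Because dose matters, compare equal doses per vector and retest pooled negatives separately at full strength.

Next, f reflects more than the encoded antigen. Blockade can raise antitumor responses, and vector lacking tumor antigen can lower them. Each harvest thus needs blockade-only mice and irrelevant-antigen vector mice matched for total dose and blockade.

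To identify what responders recognize, test purified CD8 cells against the carcinoma, an unrelated tumor, candidate peptides and a vector peptide. Since the equation fails when spots merge, retain the early N at the late harvest and add a smaller N. Keep candidates with antigen-specific counts above same-day vector controls, and sample again if they are marginal but increasing.

Late averages include only survivors, who tend to respond better. Therefore preassign harvests, record deaths, and use survival curves to begin treatment early enough for controls to last. Spots measure recognition, so tumor control needs its own experiment.

Finally, the delay rests on sparse evidence, and its mechanism is unproven. Two dates cannot locate a peak. Measure the timing afresh for other vectors, foreign antigens or tumor-free animals.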